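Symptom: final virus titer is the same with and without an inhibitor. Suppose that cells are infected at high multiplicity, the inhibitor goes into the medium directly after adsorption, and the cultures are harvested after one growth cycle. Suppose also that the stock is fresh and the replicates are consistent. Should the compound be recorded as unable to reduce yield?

The usual response is to repeat the run with more wells or another readout, which cannot expose a dependence on timing. For enterovirus D68 in H1HeLa cells, 20 mM ammonium chloride leaves final yield normal when present from the end of adsorption, yet sharply lowers titer when first added at three hours.

Find the middle of the exponential rise on your own single-cycle growth curve. Add the same dose to parallel cultures either just after adsorption or at that midpoint, and leave it on. Harvest together, and compare each titer with a drug-free control given matching medium changes. A larger drop after the later addition means that schedule matters in your system.

Is this certain to uncover inhibition? No. You can rely on the reversal in the system described above, but it is not established for other drugs, doses, viruses or cells. For those, the second addition is a check that may also come back negative. Include it by default, and if both schedules leave yield normal, record no effect at that dose and those times.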